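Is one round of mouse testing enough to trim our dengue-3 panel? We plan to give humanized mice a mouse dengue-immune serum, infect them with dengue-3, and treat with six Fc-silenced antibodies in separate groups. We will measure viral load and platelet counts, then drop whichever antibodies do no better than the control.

Check other sera first. In interferon-receptor-deficient mice with dengue-2, some such antibodies fail against one mouse serum yet protect against a human one, and your model might behave likewise. Titrate your serum and two or three human sera on K562 cells. Test candidates at 1,000 ng/mL, at peak enhancement and threefold either side, with strong and nonbinding controls. Keep any that cut infection below about half wherever the nonbinder cannot, even in just one condition. Rank by suppression and neutralization, then confirm in mice. Advance those protecting against both serum types and reserve split cases.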